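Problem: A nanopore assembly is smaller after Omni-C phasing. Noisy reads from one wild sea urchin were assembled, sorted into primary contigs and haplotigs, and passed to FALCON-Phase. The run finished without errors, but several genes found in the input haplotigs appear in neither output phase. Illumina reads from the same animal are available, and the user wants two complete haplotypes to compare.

Structurally different chromosomes yield haplotigs whose ends match nothing on the primary. Whichever sequencer was used, default placement keeps only the aligned span, potentially discarding tens of megabases. Edit the placement script to report each placed haplotig's start as zero and its end as its full length, still locating it by alignment. Rerun, then use Merqury to check that missing heterozygous read k-mers barely increase across both phases combined. This verifies retention, though not positioning. Compare haplotypes using unzip-style output, because pseudohaplotypes fill gaps with primary sequence and hide differences.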